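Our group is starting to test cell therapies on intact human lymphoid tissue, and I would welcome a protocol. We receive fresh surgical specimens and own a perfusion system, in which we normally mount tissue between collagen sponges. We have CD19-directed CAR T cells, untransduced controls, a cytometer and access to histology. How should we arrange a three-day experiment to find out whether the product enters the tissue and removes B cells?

Make one change above all: embed the specimens in 0.5% agarose and omit the sponges. Lymphoid tissue in a sponge sandwich sheds immune cells and loses viability, which undermines any measurement of depletion. Neither basement membrane extract nor extra cytokines is likely to improve survival.

**On arrival,** cut four 3 mm cubes for each chamber. Use neighboring pieces to measure fresh cell counts, viability and subset frequencies. Surround the four cubes with 300 µL of agarose at 40 °C and allow it to solidify. Fit the gel between the adaptors, fill with 10 mL of medium, and alternate 3 mL infusions and withdrawals at 1 mL/min with five-second pauses.

**At 24 hours,** label the CAR and untransduced cells with CFSE and add them to the medium of separate, matched chambers. The dose for one effector per target is the chamber's total tissue cell count times its B cell fraction, measured for each specimen. Resist the urge to free the tissue first. Pore size would predict a barrier, but small numbers of CAR T cells get in by an unknown route, enough to lower live B cell numbers.

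**At 72 hours,** collect the medium and tissue. Dissociate two pieces and stain with Annexin V, DAPI and subset antibodies. Cut sections from the remaining two to distinguish true entry from surface adhesion.

**For the analysis,** retention is the tissue count divided by the combined tissue and medium counts, excluding labeled cells. Express viability and subsets relative to that donor's fresh values. Assess killing against tissue given untransduced cells, and score infiltration separately, since the two need not rise together. Even a strong product may make up only one or two percent of cells in sections.

Avoid extending the run, as lymph node tends to decline by day five and tonsil is less durable. Support comes from a single laboratory, and clinical predictive value is unproven. Begin with a small comparison of the two mounts to see how much you gain.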